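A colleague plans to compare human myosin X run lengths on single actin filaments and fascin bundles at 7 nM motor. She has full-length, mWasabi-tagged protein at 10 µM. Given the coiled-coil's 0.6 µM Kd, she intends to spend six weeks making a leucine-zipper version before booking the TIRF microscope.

She should image the protein she already has. Although that Kd suggests only about 2% dimer, freshly diluted full-length myosin X gives enough processive runs to measure on both tracks, without a zipper or cargo.

Have her dilute the stock to 7 nM immediately before loading, using pH 7.0 buffer with 50 mM KCl, 0.5 µM calmodulin and 1 mM ATP, and film at 30 °C. She can expect averages near 2 µm on bundles and a little below 1 µm on filaments. Book the microscope and postpone the cloning.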